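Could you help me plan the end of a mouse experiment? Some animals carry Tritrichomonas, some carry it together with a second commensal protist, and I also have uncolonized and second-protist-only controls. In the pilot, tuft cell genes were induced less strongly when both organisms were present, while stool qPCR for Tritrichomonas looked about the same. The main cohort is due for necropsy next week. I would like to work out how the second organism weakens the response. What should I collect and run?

A quick reading would blame immune suppression or altered metabolism, on the assumption that equal stool signals mean equal colonization. Tritrichomonas can decline in the cecum without declining in stool, and ileal tuft transcripts follow the cecal load.

Make cecal contents your priority, and take stool and distal ileum from the same animals. Extract DNA from about 150 mg of contents or stool, bead-beating before and after five minutes at 95°C. Quantify both protists by ribosomal DNA qPCR against purified amplicon standards, and report copies.

Next, plot each animal's Pou2f3 and Sucnr1 against cecal and stool copies separately. Fit expression against cecal burden, group and sex. One line through both colonized groups supports a burden explanation, whereas separation at similar burdens points to something additional.

Do not substitute ileal contents, where qPCR often fails or scatters widely. Cecal succinate is also a poor guide because it can stay high as the response weakens. The evidence is limited and correlational, so let your paired plots show whether it holds for your competitor.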